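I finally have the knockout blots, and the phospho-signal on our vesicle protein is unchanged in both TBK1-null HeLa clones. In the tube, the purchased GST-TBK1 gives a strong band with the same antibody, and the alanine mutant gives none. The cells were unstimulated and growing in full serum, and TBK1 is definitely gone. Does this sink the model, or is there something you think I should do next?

No. TBK1 is largely inactive in unstimulated cells, so you haven't tested the model yet.

Stimulate parental cells and both clones with transfected poly(I:C) for two to four hours, or a trigger suited to your pathway, confirming activation with TBK1 phospho-Ser172 in the parentals. Include 1 to 2 µM MRT67307, which also inhibits IKK epsilon, to check for compensation.

Alongside that, test the antibody in cells by knocking down your protein or expressing the alanine mutant, since specificity in the tube doesn't exclude a cross-reacting lysate band. If it cross-reacts, immunoprecipitate first.

An induced signal missing from both clones supports the model, and you should then rescue it. If a verified signal ignores stimulation and inhibitor, look for another kinase. In that case, recheck the tube result too, since GST fusions can sometimes phosphorylate proteins that the untagged kinase doesn't. Compare yours with untagged or His-tagged TBK1 on both your protein and IRF3.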